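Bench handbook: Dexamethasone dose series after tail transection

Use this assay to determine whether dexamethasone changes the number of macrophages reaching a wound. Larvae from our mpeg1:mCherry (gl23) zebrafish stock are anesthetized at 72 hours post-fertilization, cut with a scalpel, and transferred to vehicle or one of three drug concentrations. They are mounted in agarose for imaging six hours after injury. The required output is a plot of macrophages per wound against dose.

1. Obtain the larvae from a cross with mpx:GFP (i114), keeping double carriers. This is essential because gl23 labels a subset of neutrophils. Red totals can run about a third too high and can fall even when macrophages are unaffected.
2. Capture both colors through the tail's full depth. Calibrate on single-reporter siblings so that bleed-through is not scored as overlap.
3. Count from the vascular loop's end to the cut so that regions are comparable.
4. Mark cells as red-only (R), green-only (G) or uniformly both (D), using individual slices to separate stacked cells. Red cells with only green inclusions stay in R, since macrophages engulf debris.
5. Plot R as macrophages and G + D as neutrophils, because double-positives share neutrophil shape and behavior.
6. Log the overlap, D/(R + G + D), and the overcount avoided, D/R, at every dose. Never apply a standard correction, since the supporting evidence is narrow and overlap varies with lines and injury.
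7. Verify any important effect with a csf1r reporter, excluding pigment cells, for an independent macrophage count.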